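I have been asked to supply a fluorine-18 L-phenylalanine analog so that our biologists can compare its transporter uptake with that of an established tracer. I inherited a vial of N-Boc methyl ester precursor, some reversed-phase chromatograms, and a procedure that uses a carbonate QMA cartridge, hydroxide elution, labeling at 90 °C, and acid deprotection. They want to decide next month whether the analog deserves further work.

Uptake depends on configuration, and my chromatograms cannot tell L from D. This precursor has an alpha proton that hot base can remove, so I could deliver almost half D and make a good tracer look poor.

Could I just elute with neutral tosylate? That would gain little, because it pushes basic anions off the resin. Conditioning with bicarbonate would make the eluate more basic than rinsing with water.

My effort belongs in the protecting groups. Boc with a tert-butyl ester should limit the loss, but N-trityl with a tert-butyl ester can keep essentially one enantiomer even with hydroxide, probably partly by shielding that proton. I will order the trityl compound and start with 5 minutes at 85 °C in acetonitrile.

That preference rests on limited evidence from tyrosine-type compounds, so I need my own check. Once a racemic standard separates on chiral HPLC, I will calculate enantiomeric excess from peak areas, 100 × (S − R)/(S + R), for precursor and product. The uptake assay waits until then.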